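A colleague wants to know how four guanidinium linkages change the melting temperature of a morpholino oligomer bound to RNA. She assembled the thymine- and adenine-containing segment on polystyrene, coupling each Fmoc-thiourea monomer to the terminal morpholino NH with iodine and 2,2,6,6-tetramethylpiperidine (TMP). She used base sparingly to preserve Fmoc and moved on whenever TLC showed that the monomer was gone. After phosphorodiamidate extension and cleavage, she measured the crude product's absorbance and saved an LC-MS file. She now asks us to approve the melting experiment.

A vanishing monomer spot arises when iodine and base convert thiourea into carbodiimide, whether or not that intermediate ever joins the chain. TMP is a secondary amine and, for all its hindrance, competes with the morpholino NH. Its adducts become the chief side products even if it is used sparingly. Missed couplings could leave short chains, which absorb UV and would confound the melting curve.

She should inspect the saved file for full-length oligomer. Any retained coupling solution can be checked for the TMP adduct at thiourea + 107.16 Da. Unless she can purify enough correct material, she should rebuild as follows.

1. Exchange TMP for a large excess of N-ethylmorpholine (NEM). This matters most. A tertiary amine cannot trap the intermediate as a stable guanidine, and abundant NEM improves yield with Fmoc intact.
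2. Rehearse on a dimer. As starting amounts, put 0.11 mmol of amine in 2–4 mL of dry dichloromethane, then add 0.12 mmol of iodine, 1 mmol of NEM and, last, 0.10 mmol of thiourea.
3. Stir at room temperature until the thiourea is spent, sampling at 15, 30 and 60 minutes. Evaporate, extract into ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.
4. Verify the neutral product mass, thiourea + amine − 33.99 Da. Hydrolysis gives thiourea − 15.98 Da, and losing Fmoc removes 222.07 Da.
5. Try 0.5 and 2 mmol of NEM too, and adopt the ratio where yield plateaus.
6. Couple on resin in dichloromethane alone, which dissolves the thymine monomer and swells polystyrene. Work manually, since precipitated sulfur can clog instrument tubing.
7. Move the resin to the synthesizer for phosphorodiamidate extension, then cleave, deprotect, purify and confirm the mass.

She can then measure melting against a matching all-phosphorodiamidate control. Her design falls within the narrow existing precedent, but other nucleobases or more guanidinium linkages would require a pilot.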